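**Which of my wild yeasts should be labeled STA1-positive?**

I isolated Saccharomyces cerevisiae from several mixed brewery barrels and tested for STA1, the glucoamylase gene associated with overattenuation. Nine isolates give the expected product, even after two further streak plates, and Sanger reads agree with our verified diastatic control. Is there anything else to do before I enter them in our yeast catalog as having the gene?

Measure STA1 against a single-copy gene such as ACT1 by qPCR before labeling them. A noncarrier from a mixed barrel could give your results if a tiny amount of STA1 DNA is present. Such signals can survive several streak plates, and they sequence correctly.

Load equal amounts of DNA in replicate, including your diastatic control, a known negative, and an extraction blank. Inspect the melts. For each primer pair, plot Cq against log10 input for a dilution series and calculate E = 10^(−1/slope). Subtract the isolate's Cq from the control's to get ΔCq, then calculate E_STA1^ΔCq_STA1 / E_ACT1^ΔCq_ACT1.

Real carriers should land near 1, though ploidy and heterozygosity can move a yeast severalfold. That is small beside the thousandfold or greater shortfall that marks a trace signal. If an isolate falls in the gap, test several of its colonies separately.

This guidance rests on limited bacterial evidence, so check a high and a low isolate by genome sequencing. With only nine, you could also skip qPCR and sequence them all.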